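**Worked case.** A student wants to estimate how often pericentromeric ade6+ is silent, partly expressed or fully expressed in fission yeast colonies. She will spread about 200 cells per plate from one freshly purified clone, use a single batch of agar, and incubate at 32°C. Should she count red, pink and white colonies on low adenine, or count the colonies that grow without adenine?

Differences between batches of medium can shift colony colour, but she has only one batch.

Her reliance on intermediate shades recalls a difficulty in library screens. A signal with several inputs can mislead when the samples differ in inputs other than the one being studied. Among deletion strains, pink is a poor guide to partial silencing defects, probably because many deletions change pigmentation directly. Such screens do better to shortlist the top two of four classes for growth without adenine, regardless of colour.

That problem requires an assortment of genotypes. Her colonies come from one clone and share the same pigment machinery, so their variegation can be read as reporter expression. Colour also displays the silent colonies, which would fail to grow without adenine. She should plate on 10 mg/L adenine, let the colour develop, and report each shade as a fraction of all colonies.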